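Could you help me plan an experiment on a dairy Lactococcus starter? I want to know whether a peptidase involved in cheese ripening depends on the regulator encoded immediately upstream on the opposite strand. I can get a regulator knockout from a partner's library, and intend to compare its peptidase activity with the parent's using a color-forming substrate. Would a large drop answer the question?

Low activity can arise from losing the regulator, or from a deletion that also clips the peptidase's promoter and start. Such an overlap is known in an E. coli library strain, so check yours before assaying. Sequence both cassette junctions and see whether the missing interval touches the peptidase gene or its control region. If it does, even a large drop cannot show regulation. Report a combined disruption and make a smaller deletion inside the regulator, preserving the intergenic DNA. Base your answer on a mutant with the peptidase locus intact, compared with the parent and a same-cassette control.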